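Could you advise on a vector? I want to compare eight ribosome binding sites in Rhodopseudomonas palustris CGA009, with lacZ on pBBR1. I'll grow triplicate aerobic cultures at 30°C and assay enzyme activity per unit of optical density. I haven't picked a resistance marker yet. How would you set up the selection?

Your reading comes after many generations of carrying a load. Whenever unloaded cells can multiply, they become a growing part of the average. T cell cultures infected with an HIV reporter lose integrated copies over time, probably because cells expressing the virus are outgrown. Your equivalent is plasmid-free cells adding turbidity but no enzyme, making good sites look poor.

Use gentamicin at 300 µg/mL. Customary kanamycin does equally well for pBBR1 with mRFP, but with lacZ it leaves under one plasmid per chromosome and about a third of the activity, probably because it kills weakly. Confirm that gentamicin arrests wild type promptly and leaves no survivors on drug-free plates after ten days. Then check one real construct by qPCR, dividing marker copies by dxs copies. Expect roughly eight.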